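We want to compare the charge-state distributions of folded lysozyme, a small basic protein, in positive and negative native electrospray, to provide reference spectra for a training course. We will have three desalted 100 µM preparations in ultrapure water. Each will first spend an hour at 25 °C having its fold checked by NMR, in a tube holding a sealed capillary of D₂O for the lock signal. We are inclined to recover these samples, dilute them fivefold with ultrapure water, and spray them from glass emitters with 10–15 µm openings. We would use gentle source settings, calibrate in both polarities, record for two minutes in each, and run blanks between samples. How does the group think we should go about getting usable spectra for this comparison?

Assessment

The D₂O supplies the lock signal, but contact with the protein would also exchange its labile hydrogens, shifting and broadening the mass peaks. Here it is sealed inside a capillary, so there is no route for exchange. An hour at 25 °C is harmless to lysozyme, and the recovered material should have its ordinary mass and fold.

Glass carries negative surface charge and can adsorb a basic protein, especially without salt to screen the attraction. That can be serious in submicron emitters. These openings are 10–15 µm, however, and the diluted sample is 20 µM, or about 0.29 mg/mL. A millimeter of 10 µm bore has roughly 0.03 square millimeters of wall, which at two nanograms per square millimeter holds the protein from only 0.2 nL. Flow should saturate that surface almost immediately.

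Pure water leaves the sample unbuffered, so electrode reactions could shift its pH while spraying. Taking an illustrative 50 nA at 100 nL per minute, I get about 0.3 mM acid or base, corresponding to pH 3.5 or 10.5 before allowing for buffering by the protein itself. Lysozyme, with four disulfide bonds, remains folded across that range at room temperature, and two-minute acquisitions give little time for products to accumulate. Unfolding is therefore unlikely to masquerade as a polarity effect.

The spray voltage can also start a corona discharge, particularly in negative mode, because water's high surface tension demands a strong field. But onset voltage falls roughly with the square root of tip radius, and tips this small generally leave a workable range below discharge. Lysozyme forms anions during electrospray despite its positive charge in solution, and 20 µM should provide enough signal even if negative mode is weaker.

My advice is to recover, dilute and spray the samples just as proposed. I am fairly confident that you will get usable, narrow distributions in both polarities, with the negative ions carrying somewhat fewer charges than the positive ones.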